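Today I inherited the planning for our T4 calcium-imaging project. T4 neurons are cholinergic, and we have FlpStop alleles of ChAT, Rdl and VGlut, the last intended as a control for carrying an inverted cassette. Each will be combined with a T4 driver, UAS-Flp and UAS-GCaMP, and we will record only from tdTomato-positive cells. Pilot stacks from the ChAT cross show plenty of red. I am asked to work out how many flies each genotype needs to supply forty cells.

My budget depends on the red fraction, and I cannot borrow ChAT's for the other alleles. Each reporter has its own UAS, but it may be silenced wherever its host gene is off.

ChAT is active in T4. Rdl encodes a GABA receptor, which cholinergic cells can express, so I will check transcript data. Working pairings tend to label around 70–95%. VGlut belongs to a transmitter T4 does not use, so I expect few or no red cells. Extra flies would not rescue that control.

I will pilot each allele with UAS-GFP, dividing double-positive by green cells in each brain. Flies needed will be forty divided by the product of that fraction and the recordable cells per fly.

I am ordering nSyb-GAL4 now to test VGlut with UAS-Flp. If that gives patterned labelling while ChAT works in T4, a VGlut zero is real and we need another control allele. The silencing idea rests on little evidence, so I will let the pilot decide. Dark cells might still have inverted, so they cannot serve as unflipped controls.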